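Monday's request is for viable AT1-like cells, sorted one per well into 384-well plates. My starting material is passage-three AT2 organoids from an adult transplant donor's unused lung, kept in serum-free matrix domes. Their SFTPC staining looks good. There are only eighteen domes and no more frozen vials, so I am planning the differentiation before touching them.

What matters is how many live AGER-positive singlets each dome gives me. Standard withdrawal of Wnt activators and growth factors plus LATS inhibition stains impressively, but can leave unhealthy clumps that will not separate intact. Withdrawal is unnecessary for AGER induction, so I will put the inhibitor straight into full expansion medium for a week. Digestion may still take half an hour, with pipetting and inspection every four minutes. The culture will be mixed and the positives mainly transitional. Yield and AGER sorting are unproven here, so two domes go to a rehearsal.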